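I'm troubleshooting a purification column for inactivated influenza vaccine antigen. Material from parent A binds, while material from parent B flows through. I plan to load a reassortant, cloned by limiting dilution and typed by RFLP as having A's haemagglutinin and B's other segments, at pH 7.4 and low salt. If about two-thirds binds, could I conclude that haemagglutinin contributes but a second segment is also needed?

Not yet. You would be reading an intermediate bulk measurement as the behaviour of each particle. An average cannot distinguish uniform, partial behaviour from a blend of two kinds, and a few typing sites don't establish uniformity.

Your flow-through might consist of particles bearing B's haemagglutinin, in which case you would be hunting a second segment that plays no role.

Both versions of a segment can survive dilution cloning, probably through multiple founders, and escape RFLP at levels that standard sequencing detects. Unrecorded amino acid changes are frequent too, and might alter binding.

Sequence every segment of the source passage and both parents, inspecting raw traces for mixed positions and substitutions. Then have the stock plaque-purified again, and run antigen from several genotyped subclones over the column. A blend should resolve into binders and non-binders. Pursue a second segment only if partial binding recurs in verified clones of independent origin.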